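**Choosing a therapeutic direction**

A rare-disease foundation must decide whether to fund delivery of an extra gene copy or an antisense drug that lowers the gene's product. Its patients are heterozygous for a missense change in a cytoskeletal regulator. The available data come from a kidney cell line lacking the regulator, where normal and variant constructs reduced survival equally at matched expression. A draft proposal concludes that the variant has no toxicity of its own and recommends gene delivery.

The funding decision depends on a mechanism that these data cannot establish. If the kidney cells express a redundant paralog, the normal construct may kill through excess combined activity while the variant kills through an acquired property. Supplying another gene copy would leave that harmful product in place.

Before committing, measure the regulator's paralogs in the line. If one is abundant, retest vector, normal and variant constructs after either control or paralog siRNA. Verify depletion, comparable expression and healthy vector controls. Scale survival to the vector value within each siRNA group, and test across independent repeats whether depletion widens the difference between constructs.

Toxicity that survives depletion only with the variant points to a gain of function and favors lowering the product. If both constructs come to resemble vector, loss of function remains possible but needs its own assay. If both stay toxic, revisit knockdown and dose.

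Because such masking has rarely been examined, make funding conditional on patient cells. Compare them with corrected controls and establish whether lowering the variant rescues them.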